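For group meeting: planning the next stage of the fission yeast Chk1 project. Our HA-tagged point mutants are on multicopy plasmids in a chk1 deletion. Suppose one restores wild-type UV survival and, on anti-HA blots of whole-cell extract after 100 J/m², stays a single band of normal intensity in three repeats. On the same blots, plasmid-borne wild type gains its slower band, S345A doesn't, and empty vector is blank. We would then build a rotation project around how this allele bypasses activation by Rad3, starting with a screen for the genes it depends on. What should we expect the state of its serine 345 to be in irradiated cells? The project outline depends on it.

The bypass idea rests on reading a missing slower band as a missing phosphate on serine 345. Your controls show that the irradiation worked, the gel resolves the shift and the band is Chk1. Normal intensity in three repeats also makes poor expression or a bad extract unlikely.

But those controls establish the link between phosphate and mobility only for an otherwise wild-type protein. A phosphate adds very little mass, and the shift arises from how the modified chain binds SDS and moves through the gel, possibly with contributions from further modifications. Your mutant has a different sequence, so it could carry the phosphate and still fail to shift. S345A shows that losing the site removes the band, without showing that everything lacking the band has lost phosphorylation there.

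Then there is the survival. Chk1 normally needs Rad3 to phosphorylate serine 345 to protect against UV. A true bypass would require one substitution both to prevent that phosphorylation and to make it unnecessary, whereas altered gel behaviour requires just one modest effect. Multicopy expression could also let a small phosphorylated fraction, too faint to see, provide full protection. Excess Chk1 might even give some rescue without phosphorylation, which the survival of your S345A strain would reveal, but that wouldn't be a special property of this allele.

So I'd expect serine 345 still to be phosphorylated after irradiation, in a Rad3-dependent way. I'm moderately confident of that, and less sure the level is normal. Hold the screen and open the rotation by putting S345A into the same allele, comparing its UV survival with both single mutants at matched expression. Alongside that, measure the site directly in immunoprecipitated Chk1, by phosphospecific antibody or mass spectrometry. I expect the double mutant to lose protection, and would build the project around bypass only if it stays resistant where S345A alone is sensitive.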